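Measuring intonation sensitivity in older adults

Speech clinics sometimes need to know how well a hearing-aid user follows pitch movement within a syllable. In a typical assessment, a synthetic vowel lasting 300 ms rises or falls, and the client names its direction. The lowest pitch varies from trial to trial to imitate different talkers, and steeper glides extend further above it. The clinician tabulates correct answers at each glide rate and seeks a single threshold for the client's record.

A threshold read straight from this table can mistake a response habit for poor hearing. Adults tend to call high vowels "rising" and low ones "falling", even when pitch is randomized. Accuracy for one direction can swing by tens of percentage points, and steep falls may be labeled rises. Averaging the directions hides both effects.

Use three vowels spanning exactly the same pitch range. Present a reference, then a duplicate and a reversed glide in random order, and ask which was different. Overall height then offers little to respond to. Keep level variation within ±3 dB.

Fit Weibull functions of log rate separately for rising and falling targets. Record the rate where z(P_rising) + z(P_falling) reaches 0.77, with z the inverse normal of fitted accuracy. This low criterion and generous lapse limits matter especially if the clinic also tests implanted children, who often plateau early and need around 2.5 octaves/s.

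Evidence for hearing-aid users is thin, so bracket rates individually and plot each direction's accuracy against base pitch and rate. If naming direction is itself the goal, retain labeling with those checks and the same criterion.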